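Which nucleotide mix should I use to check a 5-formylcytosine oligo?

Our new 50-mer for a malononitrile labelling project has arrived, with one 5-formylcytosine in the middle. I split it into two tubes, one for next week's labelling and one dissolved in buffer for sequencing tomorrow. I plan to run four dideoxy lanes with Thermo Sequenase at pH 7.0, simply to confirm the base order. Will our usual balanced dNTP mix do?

Yes, use your usual mix.

The time to change it is when the template carries the malononitrile adduct. At pH 7.0, Thermo Sequenase puts either A or G opposite that adduct and pauses after A, so lowering dATP to 37.5 µM and raising dGTP to 150 µM gives cleaner read-through.

Tomorrow's aliquot has never met malononitrile. It contains plain 5-formylcytosine, which pairs with G and is read as C. With no adduct present, there is no reason to skew the nucleotides.

Anneal your primer, prepare the four termination reactions at your normal ddNTP:dNTP ratios, extend as you normally would and resolve the products on a denaturing gel. A lane without terminator is a useful routine check for background stops. Read the ladder from the bottom upwards and compare it with the complement of the sequence you ordered.

Expect the modified position to appear in the ddGTP lane, like any template C. That confirms the base order, although it cannot tell you whether the formyl group is present.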